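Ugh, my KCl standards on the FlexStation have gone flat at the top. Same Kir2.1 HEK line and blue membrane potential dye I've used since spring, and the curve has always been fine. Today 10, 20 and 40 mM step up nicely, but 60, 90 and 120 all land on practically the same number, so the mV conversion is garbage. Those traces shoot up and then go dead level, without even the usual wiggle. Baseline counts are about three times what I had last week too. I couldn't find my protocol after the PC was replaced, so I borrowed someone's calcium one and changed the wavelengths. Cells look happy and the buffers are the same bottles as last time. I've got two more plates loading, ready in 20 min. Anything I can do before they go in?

Turn down the PMT sensitivity before the next plate goes in. The borrowed calcium protocol probably has it set higher than yours did, and a tripled baseline with dead level tops is just what detector saturation looks like. In the SoftMax Pro settings, drop it from High to Medium, or from Medium to Low. Check the cutoff filter too, since it may not have followed your wavelength change. The usual settings are 530 nm excitation, 565 nm emission and a 550 nm cutoff.

Test this now on the plate you've already run, whose high KCl wells should still be bright. You want the baseline near last week's counts, with 60, 90 and 120 mM separated and the brightest comfortably below today's ceiling. If they still clip on Low, move the excitation 10 to 15 nm shorter to cut the signal. If the baseline stays high at your old settings, check the dye dilution. An extra 10 or 15 minutes of loading is usually fine, provided both plates get the same.

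Before starting, check the inherited addition volumes, pipette height, speed and read time, and run fresh standards on each plate. Today's clipped wells can't be recovered, though responses that stayed within the 10 to 40 mM range should be usable. Any old data file that survived will contain your original settings.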